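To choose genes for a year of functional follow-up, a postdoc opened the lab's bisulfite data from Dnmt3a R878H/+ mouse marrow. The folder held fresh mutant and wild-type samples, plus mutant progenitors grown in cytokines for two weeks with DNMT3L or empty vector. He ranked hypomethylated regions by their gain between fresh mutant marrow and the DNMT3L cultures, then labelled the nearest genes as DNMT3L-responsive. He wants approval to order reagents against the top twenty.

R878H/+ progenitors regain part of their missing methylation in cytokine culture even with empty vector, probably because their remaining functional DNMT3A stays highly expressed. His ranking therefore mixes responses to DNMT3L with responses to culture, and the order should wait. He should keep the regions defined in fresh marrow, but rank them by methylation in DNMT3L cultures minus that in same-day vector cultures. Expect smaller gains and possibly a different top twenty. A gene belongs on the list only if its region consistently exceeds the cultured control across replicates.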